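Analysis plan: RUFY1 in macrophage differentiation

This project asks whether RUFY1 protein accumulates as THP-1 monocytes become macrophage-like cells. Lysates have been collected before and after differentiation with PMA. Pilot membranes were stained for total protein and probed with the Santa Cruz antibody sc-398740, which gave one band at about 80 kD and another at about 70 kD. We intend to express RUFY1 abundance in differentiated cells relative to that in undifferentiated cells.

Band selection will depend on knockdown. In HeLa, this antibody's 70 kD band resists RUFY1 depletion despite matching the short isoform's size, and including such a band would distort the comparison. That evidence covers only one cell line, so we will test THP-1 directly.

1. In both differentiation states, we will blot control cells beside cells depleted of all RUFY1 isoforms. Any band unchanged despite efficient depletion will be excluded.
2. By default, only the 80 kD band will be boxed, with the lower band kept outside both signal and background regions. Unresolved bands will require a longer gel run.
3. Signal, defined on bright-band images as area × (band mean − background mean), will be divided by the lane's total protein and then by the mean undifferentiated value on that membrane.
4. Identical boxes on the depleted lanes must show a steep loss of signal.

The endpoint will be named long-isoform RUFY1. It may omit a substantial part of the total, because isoform proportions vary among cell types. We will sum the bands only if both disappear on knockdown in these cells.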